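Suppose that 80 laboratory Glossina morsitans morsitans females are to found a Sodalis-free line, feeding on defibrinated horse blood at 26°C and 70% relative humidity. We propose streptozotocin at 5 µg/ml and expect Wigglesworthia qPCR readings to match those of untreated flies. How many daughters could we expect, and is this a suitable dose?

The usual reasoning infers fertility from normal Wigglesworthia density, but 2.5–20 µg/ml atrophies ovaries without changing that density.

Each productive cycle yields one larva. Assuming equal sex ratios and no deaths, 80 mothers completing c productive cycles give 80 × c / 2 daughters. At 5 µg/ml, c cannot exceed one, so expect roughly 40 at best.

Healthy and damaged mothers can both reach c = 1, so larval counts against untreated controls must extend through cycle two. Choose 0.5 µg/ml in every meal, which keeps the cycles going and yields Sodalis-free offspring.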